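A hold that is adequate during preparation may fail during use. Filtration membranes coated with charged layers and molybdenum disulfide offer an example. Unless briefly dried, the fresh coating can peel away in water, probably through poor contact, so later tests describe a partly bare support.

Similarly, some antimicrobial peptides lie on an agar plate until a second layer, containing test bacteria, is poured on. The flow probably drags them away, and the resulting inhibition may be credited to an inactive neighbour.

**Exercise**

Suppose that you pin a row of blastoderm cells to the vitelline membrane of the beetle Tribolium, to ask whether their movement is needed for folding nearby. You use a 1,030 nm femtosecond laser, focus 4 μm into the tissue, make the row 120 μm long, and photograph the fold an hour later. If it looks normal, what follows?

**Solution**

The attachment goes uninspected during the period when it is stressed. The cells correspond to the coating, the vitelline membrane to its support, and tissue flow to the poured agar. If the row comes loose, a necessary movement could resume and be declared unnecessary. A normal fold alone therefore settles nothing.

The planned depth gives particular grounds for doubt. In Drosophila, a focus 2–5 μm below the tissue surface restrains cells only temporarily, whereas a focus at the epithelium–membrane interface holds through mesoderm invagination. The beetle needs its own calibration. Start at the interface, tracking its curvature, and compare this with the deeper setting in movies covering the whole hour. Interpret folding only in embryos whose kymographs show a stationary row throughout.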